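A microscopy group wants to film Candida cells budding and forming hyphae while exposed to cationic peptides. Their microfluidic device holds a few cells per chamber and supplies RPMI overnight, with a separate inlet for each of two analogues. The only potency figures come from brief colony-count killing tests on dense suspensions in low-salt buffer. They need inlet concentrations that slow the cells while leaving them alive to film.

Begin with how the buffer figure arose: it had to kill nearly all of a crowded population quickly. In the chamber, few cells share the peptide, exposure lasts all night, and merely arresting growth ruins the film. Each difference lowers the usable dose. Salt pushes the other way, by an amount specific to each analogue. Thus:

inhibitory concentration ≈ buffer value × that peptide's salt penalty ÷ relief from the gentler assay

For a salt-tolerant peptide, often the more hydrophobic and tryptophan-rich one, the two factors can cancel. For a sensitive relative, the result may be tens of times the buffer value, even if it was stronger in buffer. No single multiplier serves both inlets.

Test killing in phosphate-buffered saline to see which case applies. Then run twofold dilutions of each peptide, from about 0.4 to 100 μM, and start filming at one quarter to one half of the concentration giving 90% inhibition. Expect that a tolerant peptide may belong below its buffer value. These ratios are tentative and untested under flow, so verify slowed growth and intact membranes in the device itself.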